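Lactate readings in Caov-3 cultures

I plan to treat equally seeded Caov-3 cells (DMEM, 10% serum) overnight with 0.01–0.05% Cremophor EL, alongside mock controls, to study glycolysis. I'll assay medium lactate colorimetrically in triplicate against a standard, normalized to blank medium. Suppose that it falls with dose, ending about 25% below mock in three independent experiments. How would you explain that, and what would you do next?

Lactate in the medium reflects how many cells are present and how much each releases, so I first wonder whether a surfactant has simply left me with fewer working cells. To explain the whole drop, I would need about a quarter fewer cells averaged over the incubation. With equal seeding and a doubling time of roughly two days, even immediate, complete growth arrest would cost only around 10–15% of overnight lactate. I would need substantial killing or detachment, and Cremophor EL is a mild nonionic surfactant that is unlikely to do that overnight at 0.01–0.05% in 10% serum. Slight leakiness is also a poor explanation, since lactate is already exported readily and leakage would initially release more.

Could Cremophor interfere with the colour reaction? Lactate is too hydrophilic to be hidden in micelles, and culture medium is normally diluted considerably for the assay, leaving very little surfactant to affect the enzymes. A 25% suppression seems unlikely, and spiking lactate into medium containing the top dose would check it easily.

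My reading is that Cremophor EL lowers net lactate production in these cells in a dose-dependent way, most likely by reducing glycolytic flux. Lactate alone doesn't tell me whether less glucose is being consumed or more pyruvate is being oxidised, so I would next measure glucose consumption, extracellular acidification and oxygen consumption over the same doses, taking viable cell counts to express the rates per cell. Lower glucose use together with lower acidification would support reduced glycolysis, while unchanged glucose use with higher respiration would suggest redirected pyruvate. I would then use carbon-13 glucose tracing to locate the change.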